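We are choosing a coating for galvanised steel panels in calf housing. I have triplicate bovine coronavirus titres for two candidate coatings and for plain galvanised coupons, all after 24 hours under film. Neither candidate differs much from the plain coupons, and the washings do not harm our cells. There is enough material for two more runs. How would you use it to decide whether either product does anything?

Use the first run to find out whether the zinc surface is reducing the virus by itself. If it is, two working products could both appear useless beside it.

Repeat your layout with at least three empty sterile plastic dishes treated exactly like the coupons, plus plain coupons recovered straight away. Call the mean log₁₀ titres per cm² U₀ for that baseline, P for plastic, U for plain and C for coated. U₀ − P tells you what time alone does, and P − U tells you what the galvanising adds. Report the usual U − C alongside P − C, flagging the latter as a nonstandard measure of the entire panel.

If U is close to P and well above detection, your original comparison stands. If both are nearly undetectable, use a shorter exposure next.

If U falls far below P, spend the second run on drying. Leave 75 µL uncovered on 2.5 cm squares and plastic in the safety cabinet until dry, roughly three hours, then titrate. Assign U − C to a coating only once U stays near P. That needs confirming, because behaviour on stainless filter may not carry over to zinc.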